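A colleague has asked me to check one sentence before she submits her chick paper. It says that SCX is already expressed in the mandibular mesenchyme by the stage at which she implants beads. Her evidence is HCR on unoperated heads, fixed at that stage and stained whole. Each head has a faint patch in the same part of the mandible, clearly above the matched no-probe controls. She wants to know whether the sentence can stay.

I would ask for fresh-frozen sections if she were treating an unstained mandible as proof that expression had not begun, since intact heads can conceal weak early signal. But her mandibles are positive at the only stage she makes a claim about. Greater sensitivity might reveal an earlier start, and her sentence would remain true.

I will approve it on the images she has. It should say that SCX is detectable by that stage in whole-mount HCR, with a control panel shown alongside. No further staining is needed.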